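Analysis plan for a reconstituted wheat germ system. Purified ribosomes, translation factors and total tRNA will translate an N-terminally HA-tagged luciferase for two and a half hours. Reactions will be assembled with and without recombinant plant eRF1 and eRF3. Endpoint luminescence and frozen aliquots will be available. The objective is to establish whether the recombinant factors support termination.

The customary analysis takes the fold drop in light on omission as the measure of factor function, but this could reject good proteins. During long incubations, ribosomes lacking release factors may misread the stop and make longer enzymes that remain active.

The primary outcome will therefore be product length. We will count codons from the reporter stop to the next in-frame stop and to the transcript end, multiply by 0.11 kDa, and select a gel accordingly. Aliquots will be blotted for HA with and without RNase A treatment, using neutral-pH gels. Whole lanes will be scored, and a reaction lacking eEF1A will define absent synthesis.

The factors will be judged functional if larger, RNase-resistant products appear on omission and give way to normally sized protein on addition. Some normal product may occur in both conditions. RNase-sensitive shifts will be classed as peptidyl-tRNA. Luminescence will be secondary.

This expectation derives from one human system, and laboratories disagree, so a pilot will check whether it applies to wheat components.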